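An immunologist would naturally assume that if blocking nitric oxide fails to revive suppressed T cells, nitric oxide was not suppressing them. But some adjuvants induce prostaglandin E2 as well, and strong recovery requires blocking both. In general, releasing one of two brakes reveals little about its strength.

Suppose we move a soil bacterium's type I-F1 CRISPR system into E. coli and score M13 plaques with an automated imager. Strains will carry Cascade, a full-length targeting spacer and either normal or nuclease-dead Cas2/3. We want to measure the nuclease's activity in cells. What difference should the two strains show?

Again, one mechanism is removed and only the end result is observed, so a second could mask the change.

| T cell culture | Phage assay |
|---|---|
| Division is suppressed | Plaques are suppressed |
| Nitric oxide is blocked | Degradation is disabled |
| Prostaglandin persists | Cascade binding persists |

There may be no difference, inviting the false conclusion that the mutant still cuts. Cascade from one I-F1 system is known to stop M13 without Cas2/3, though this relative needs its own test.

Compare the crRNA alone, with Cas2/3, with Cascade, and with both. If Cascade protects as well as the full system, switch to transformation with a multicopy plasmid carrying the protospacer and PAM. Score colonies per microgram, non-target plasmid over target, in at least three independent experiments. Allow for partial interference by Cascade there too, by assigning to Cas2/3 only what exceeds the Cascade-only score.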